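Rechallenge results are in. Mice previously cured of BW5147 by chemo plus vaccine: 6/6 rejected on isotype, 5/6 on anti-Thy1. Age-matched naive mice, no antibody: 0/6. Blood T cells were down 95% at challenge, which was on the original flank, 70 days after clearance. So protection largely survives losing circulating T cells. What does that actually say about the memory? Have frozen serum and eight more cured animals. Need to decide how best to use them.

It shows durable protection, but not T cell independence. BW5147 expresses Thy1.1, as do syngeneic AKR T cells, so your antibody may have killed the challenge directly, hiding lost protection. Resident memory or other surviving T cells come next, since antibody depletes tissues poorly and you used the original flank. Antitumor antibody is also possible.

Before using cured mice, stain your cells with that clone and your anti-CD4 and anti-CD8 clones, and challenge naive mice with anti-Thy1 or isotype. Also test serum for tumor-binding IgG against naive serum, and transfer it into naive recipients if positive.

If the tumor lacks CD4 and CD8, challenge all eight on the opposite flank, four with anti-CD4 plus anti-CD8 and four with isotype, checking tissue depletion at endpoint. Growth only after depletion indicates systemic T cell memory, growth in both suggests local memory, and rejection in both favors antibody or residual T cells.

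If it carries either, transfer negatively selected T cells from cured or naive donors into naive mice before challenge, to test whether they suffice. Depleting earlier is unreliable because antibody persists.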